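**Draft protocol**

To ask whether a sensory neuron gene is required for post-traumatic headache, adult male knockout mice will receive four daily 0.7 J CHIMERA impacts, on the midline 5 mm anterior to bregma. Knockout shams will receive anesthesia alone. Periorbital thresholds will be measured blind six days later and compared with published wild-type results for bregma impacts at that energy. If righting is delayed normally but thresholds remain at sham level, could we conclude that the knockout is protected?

**Comments**

The claim rests on a missing response, and the evidence that it should have appeared comes from a stimulus applied somewhere else. Whenever a response depends on location, moving the stimulus can imitate protection. A second response that persists at both locations makes the imitation more convincing.

Here, normal righting delays would suggest that the knockouts took a full injury and escaped only the pain. Yet ordinary males hit this far forward also lose consciousness and keep near-sham thresholds. The result could be the same if the gene did nothing, so it would not establish protection.

Periorbital allodynia follows bregma impacts under this schedule, and matching their energy, number and righting delay cannot substitute for matching their site. Revise the draft as follows.

1. Center all impacts over bregma, using external landmarks, and verify contact with an inked piston.
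2. Run injured and sham wild-type littermates alongside both knockout groups.
3. Require a clear day-six threshold drop in injured wild types, supported by grimace scores around day five and trigeminal Egr1 around day seven.
4. Claim protection only if the drop from sham is smaller in knockouts, estimating that difference directly with a confidence interval.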